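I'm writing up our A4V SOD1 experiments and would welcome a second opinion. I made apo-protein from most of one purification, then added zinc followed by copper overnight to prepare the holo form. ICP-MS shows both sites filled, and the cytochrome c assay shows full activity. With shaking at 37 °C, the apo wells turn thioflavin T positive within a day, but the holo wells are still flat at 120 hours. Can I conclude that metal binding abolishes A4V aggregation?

Not yet. A4V has free cysteines, and an overnight exposure to copper can oxidize them irreversibly without affecting either of your quality checks. Reconstituted SOD1 can then stay flat even where protein metalated in cells aggregates. Steps 2 and 4 below matter most.

1. Retrieve the part of the purification you never stripped. It acquired its metals in cells and so bypasses your copper treatment. Run ICP-MS on it, expecting that the copper sites may be partly empty.

2. Count thiols in that sample, the apo and the holo. Mix protein at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS at pH 7. Leave it for three hours at 37 °C and run SDS-PAGE. Each labeled cysteine moves the band up. Judge against the unstripped lane, because buried residues may not react fully. A variant lacking free cysteines makes a good negative control.

3. If the holo labels less, check its intact mass for gains of 32 or 48 Da. Also reduce an aliquot, remove the reductant and label again. Failure to recover points to irreversible modification.

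4. Run holo and unstripped protein together where the latter aggregates. Shake at 37 °C with a Teflon bead, using either pH 3 with 1 M guanidine or pH 7 with 0.1 M TCEP. Expect lags of roughly 10 to 35 hours. As a logical cross-check, strip the holo again and see whether it regains the ability to aggregate.

5. Credit metal binding if thiols are preserved and the inhibition reverses. If not, build the paper on unstripped versus apo-protein, giving the real occupancy.

Metals probably do offer protection. The case that oxidation blocks aggregation is correlational, because reconstitution also adds copper, and some variants without free cysteines still aggregate. For now, write that the reconstituted preparation showed no increase in thioflavin T fluorescence over 120 hours, and that metal binding has not been distinguished from modification during reconstitution.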